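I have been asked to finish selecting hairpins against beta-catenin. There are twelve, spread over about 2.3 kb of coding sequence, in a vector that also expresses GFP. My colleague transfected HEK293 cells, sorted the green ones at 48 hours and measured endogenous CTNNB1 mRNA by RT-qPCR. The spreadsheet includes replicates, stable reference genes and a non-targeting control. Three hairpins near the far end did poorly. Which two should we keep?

Blaming those three low scores on distance would give weak hairpins an excuse they haven't earned. That concern arises when kilobases of target sit behind GFP in a reporter, where remote sites can look falsely weak. There I would retest on separate 400–650 bp fragments. But our GFP only marks transfected cells, and these numbers come from the native message, so I have nothing to reclone. I'll normalise to the reference genes, compare with the non-targeting control and keep the two hairpins that consistently leave the least mRNA.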